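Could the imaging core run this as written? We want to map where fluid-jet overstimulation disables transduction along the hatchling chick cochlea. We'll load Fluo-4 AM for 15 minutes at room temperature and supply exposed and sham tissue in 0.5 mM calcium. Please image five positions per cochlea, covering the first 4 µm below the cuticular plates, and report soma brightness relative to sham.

Thanks for the details. Your request uses one narrow window to represent the entire cell. If that window is filled mostly by something insensitive, a substantial change gets diluted or missed. The same mistake arises in bacterial calorimetry, where an additive looks harmless during initial growth although it markedly alters a later phase.

Your window lies where much of the fluorescence doesn't follow transduction. The map would come out too flat, and disabled stretches could be labelled healthy.

We'd like to change the depth before booking. Dye in the upper soma is probably held within organelles, and it stays bright after transduction ends, even with your loading protocol. We'll acquire whole-cell stacks and measure the lower half, below the puncta, using one rule at all five positions and omitting extruding cells. Please add a cochlea treated with 5 mM EGTA for five minutes before loading. Its broken tip links should roughly halve basal fluorescence, giving your map a reference for lost transduction.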